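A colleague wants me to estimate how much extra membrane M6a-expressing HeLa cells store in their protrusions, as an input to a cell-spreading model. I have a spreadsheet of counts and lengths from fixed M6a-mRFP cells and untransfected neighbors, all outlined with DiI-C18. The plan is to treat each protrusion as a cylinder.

Area is π times diameter times summed length, so any missing length passes straight into the model. DiI can miss induced tubules or their ends, making the extra membrane look too small even with both groups on one coverslip.

I need fresh lengths from mRFP, without DiI, alongside cells expressing mRFP on a non-tubulating surface membrane protein. NBD-C6-sphingomyelin would be a better-filling shared stain for these red constructs. Before using it, I would confirm that independently traced counts and matched lengths agree with the tag within repeat-tracing error. With only qualitative staining evidence from one protein, I cannot borrow a factor to repair the spreadsheet.

Nor can I assume the tubules all survived fixation, since M6a losses are unmeasured. I will compare tag counts and lengths before and after fixing each group, and use live values if either shrinks.

Only then will I calculate area per cell and subtract the control. Tubule diameters of 100–200 nm remain an assumption, so I will supply a range.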